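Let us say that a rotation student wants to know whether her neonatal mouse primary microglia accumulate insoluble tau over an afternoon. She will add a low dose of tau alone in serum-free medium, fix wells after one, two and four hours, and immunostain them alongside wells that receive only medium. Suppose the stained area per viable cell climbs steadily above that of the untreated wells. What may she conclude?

Images like these arise as tau reaches the cells and some of it is lost again, with fixation capturing the balance at that moment. The untreated wells show how much signal the staining gives without added tau.

You may remember that this balance causes trouble when people compare antibodies. In neonatal mouse microglia kept in low-dose insoluble tau, active anti-tau mouse IgG1 antibodies reduce staining, so awarding first place to the brightest cells can turn a ranking upside down.

Now look at what goes into her medium. The living cells receive only tau, and the antibodies used for staining arrive after fixation. She has no treatment antibodies to rank and no immune complexes whose Fcγ receptor engagement needs testing. Her question concerns the balance itself, and she needs neither an entry rate nor a degradation rate to answer it.

The plain reading is therefore correct. She should plot stained area per viable cell against time, show the untreated wells beside it, and report net accumulation of tau over four hours.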